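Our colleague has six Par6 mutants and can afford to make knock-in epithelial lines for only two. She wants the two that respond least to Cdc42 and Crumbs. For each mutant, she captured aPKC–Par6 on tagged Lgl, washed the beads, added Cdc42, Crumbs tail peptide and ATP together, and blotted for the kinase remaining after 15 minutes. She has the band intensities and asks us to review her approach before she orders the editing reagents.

Washed aPKC–Par6–Lgl complexes mostly behave as though their nucleotide pocket is empty. ATP alone therefore releases roughly four fifths within minutes, skipping the slow ADP departure that Cdc42 and Crumbs appear to accelerate. An unresponsive mutant could look normal on her blots, so she should not choose lines from them.

She should first restore the stalled state with 10 µM ADP in Tris-buffered saline containing 10 mM MgCl2. Loading for 10–15 minutes and leaving the ADP in are reasonable starting guesses. At 16 °C, she should take time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and immediately add 100 µM ATP. Samples at 2.5, 5, 10 and 15 minutes will give early slopes of the kinase-to-Lgl ratio, normalized to time zero. Each mutant needs its own ATP-only comparison.

Pocket occupancy is inferred, and ranking mutants this way is untested. Before committing to any line, she should confirm with wild type that ADP suppresses release by ATP alone and that the regulators restore it.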